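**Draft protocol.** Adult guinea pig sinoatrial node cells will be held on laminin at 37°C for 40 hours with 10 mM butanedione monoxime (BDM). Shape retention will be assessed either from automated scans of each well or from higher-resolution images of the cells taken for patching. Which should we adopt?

**Comments.** The second option lets condition determine what is observed. A sample that migrates toward unaffected members can cancel a real trend, much as shipping routes shifting into cooler seas may explain why some surveys miss regional warming. Patchable cells could therefore make declining wells look stable.

Mouse node cells in BDM can shorten and round up like untreated cells while a few remain fresh-looking; 20 µM (S)-nitro-blebbistatin preserves length and spindle fraction. Laboratories differ, and neither finding nor dose is assured in guinea pigs, so check:

1. Split three isolations among BDM, 20 µM (S)-nitro-blebbistatin and no supplement.
2. Use the automated scans at 0 and 40 hours.
3. Choose the supplement by both length and spindle percentage, counting rounded cells in the total.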